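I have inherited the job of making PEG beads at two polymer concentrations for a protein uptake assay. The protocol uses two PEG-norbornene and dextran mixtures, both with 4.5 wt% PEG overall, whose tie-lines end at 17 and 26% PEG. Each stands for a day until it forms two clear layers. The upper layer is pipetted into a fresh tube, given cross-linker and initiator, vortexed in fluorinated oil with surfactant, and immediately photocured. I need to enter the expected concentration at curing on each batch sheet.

Most people would start by reading the PEG-rich ends off the phase diagram, giving 17 and 26%. Is there any reason I should not?

That reading fails when PEG-rich and dextran-rich phases are vortexed together and cured at once. They appear to remix partially, leaving polymer content governed by overall PEG. My protocol also has a vortex step, but by then the lower layer has been left behind. I am dispersing one equilibrated aqueous phase in oil, with no dextran-rich phase available to dilute it. The endpoints are therefore the right starting values, and the shared 4.5% mainly affects how much upper layer I can collect.

I will pipette well clear of the interface and correct for the additions in the ordinary way: concentration at curing equals endpoint concentration times upper-layer mass, divided by final aqueous mass. If 0.95 g of upper layer receives 0.05 g of reagents, that gives about 16 and 25% PEG-norbornene. I will record these as concentrations before swelling and make the beads as written.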